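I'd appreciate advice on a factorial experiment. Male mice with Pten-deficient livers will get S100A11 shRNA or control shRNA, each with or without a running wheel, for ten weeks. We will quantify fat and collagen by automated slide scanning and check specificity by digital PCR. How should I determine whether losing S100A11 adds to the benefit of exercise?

Going straight to the factorial comparison would treat two protein changes as one. A month of this shRNA also partly depletes S100A10, leaving its RNA, and hence your digital PCR, unchanged. S100A10 silencing lessens diet-induced fibrosis, so your collagen benefit might be overstated.

Immunoblot both proteins in seven or eight livers per group at one month and ten weeks. If S100A10 declines, try another hairpin. If that fails, add restoration and S100A10-only knockdown groups, checking fat yourself because labs find opposite effects. Ascribe any added benefit to S100A11 only once S100A10 is preserved or restored.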